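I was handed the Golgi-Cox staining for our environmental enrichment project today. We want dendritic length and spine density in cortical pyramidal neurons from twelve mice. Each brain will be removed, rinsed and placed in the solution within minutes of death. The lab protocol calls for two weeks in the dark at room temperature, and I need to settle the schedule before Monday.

I will keep the two weeks at room temperature. The time to worry about warmth is when unfixed human brain has been frozen and thawed, because it then digests itself quickly, probably before the stain gets in. That material calls for about a month in ice water. Our mouse brains go from the animal into the jar within minutes, so there is no freeze-thaw damage to contend with. Cooling has no established benefit for them, and it would slow filling of the distal branches I need to measure. I am booking the usual cupboard.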